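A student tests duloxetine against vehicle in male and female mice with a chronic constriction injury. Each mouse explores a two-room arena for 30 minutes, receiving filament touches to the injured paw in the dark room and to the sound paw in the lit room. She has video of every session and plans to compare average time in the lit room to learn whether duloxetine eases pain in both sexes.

**What could her quick comparison get wrong?** It could make duloxetine look weak or male-specific. Control females may never develop avoidance, even when their total light time matches that of males.

**What should she check first?** She should subtract each vehicle mouse's percent light time in the first five minutes from that in the last five. Within each sex, the mean, confidence interval and individual changes should support a rise.

**What if only males pass?** She should compare treatments in males and report females as inconclusive, because they had no measurable avoidance to reduce.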